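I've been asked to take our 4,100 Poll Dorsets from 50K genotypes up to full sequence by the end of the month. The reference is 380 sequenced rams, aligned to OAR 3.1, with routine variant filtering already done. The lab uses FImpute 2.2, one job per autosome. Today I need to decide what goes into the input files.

Including everything could cost me chromosome 10, because FImpute can abort where dense sequence variants meet sparse array markers. I'll take 70–74 Mb out of its reference, target and map files and renumber the markers. The evidence is narrow, so I'll first count variants and markers per megabase across my own data, against each chromosome's medians. If another job crashes, its most lopsided block comes out before I blame memory. Other suspect windows, including chromosome 20 at 25–28 Mb, stay in with a warning, since they can impute poorly in a completed run.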